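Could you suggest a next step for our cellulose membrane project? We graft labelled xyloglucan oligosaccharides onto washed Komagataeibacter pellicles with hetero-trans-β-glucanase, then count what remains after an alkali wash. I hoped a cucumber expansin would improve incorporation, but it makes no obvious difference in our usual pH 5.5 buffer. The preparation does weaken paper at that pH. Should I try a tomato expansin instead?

Keep the cucumber protein until you have tried it at other pH values. Your buffer sits at the enzyme's optimum, where enhancement can be absent even though it appears on either side. Knowing that an expansin is active at a given pH does not tell you whether it will help the enzyme there.

1. Prepare reactions at pH 4.5, 5.5, 6.0 and 6.8. Check these in larger mock mixtures that include both protein storage buffers.
2. Follow incorporation for up to 24 hours, and pick an enzyme dose and endpoint within the linear range everywhere.
3. Compare expansin with matched buffer at every pH, using at least three pellicle pieces per treatment.
4. Deduct inactivated-enzyme blanks. Give rate differences alongside ratios, which look deceptively large when controls are slow.
5. If one pH responds, confirm dose dependence there, along with no product from expansin alone, persistence in excess albumin and no stimulation with soluble xyloglucan replacing the pellicle.

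Bacterial EXLX1 helps most around 4.5, but that evidence is narrow. Let your own scan choose the pH for cucumber expansin.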